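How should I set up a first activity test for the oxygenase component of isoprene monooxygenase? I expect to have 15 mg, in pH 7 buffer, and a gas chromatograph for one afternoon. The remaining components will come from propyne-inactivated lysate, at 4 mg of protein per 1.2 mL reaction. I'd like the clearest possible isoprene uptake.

You can raise one ingredient freely, but its collaborators are capped. In that arrangement, the plentiful species can monopolise a scarce one unproductively. Immunologists meet this with a mutant RIG-I sensor that cannot let go of host RNA, which probably leaves little sensor free to catch viral RNA.

Your scarce species are the lysate's partner proteins, and spare oxygenase probably ties them up. Loading heavily for a clear signal can therefore lower the total rate until active enzyme looks dead.

Aim for 0.1 mg per mg of lysate protein, as just 2.5 times that can fail. For you, that means 0.4 mg, with further vials at 0.1, 0.2 and 0.8 mg. Hold the lysate constant, subtract the rate of inactivated lysate alone, and choose your dose from that curve.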